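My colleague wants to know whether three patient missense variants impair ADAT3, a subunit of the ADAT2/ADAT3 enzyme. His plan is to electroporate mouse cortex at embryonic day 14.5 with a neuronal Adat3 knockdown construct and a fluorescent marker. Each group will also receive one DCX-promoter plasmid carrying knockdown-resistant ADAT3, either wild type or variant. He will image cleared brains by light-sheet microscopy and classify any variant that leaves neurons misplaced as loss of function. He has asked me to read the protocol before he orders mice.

The usual variant assay adds back just the silenced protein, but here that design lacks a working positive control. Adat3 knockdown reduces the share of neurons in the upper cortical plate by roughly a fifth, and even wild-type ADAT3 fails to repair the deficit on its own, probably because ADAT2 is in short supply. A harmless variant would therefore meet his definition of loss of function. The wild-type failure would also cast false suspicion on his knockdown.

The defect really does come from lost activity of the enzyme, and ADAT3 delivered with active ADAT2 corrects it. I would revise the protocol as follows.

1. Add a plasmid expressing active ADAT2 from a neuronal promoter. Everything else in the assay depends on this change.
2. Establish the wild-type rescue first. Compare a non-targeting control with knockdown plus empty vector, ADAT3, ADAT2 or both. Include ADAT2 and the pair without knockdown to see whether extra protein disturbs migration.
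3. Titrate ADAT3 in the presence of ADAT2, beginning near 0.75 µg/µl. Expect incomplete correction around 0.5 µg/µl, and choose a dose that fully rescues with his own construct.
4. Collect brains at embryonic day 18.5, since delayed neurons can catch up after birth. In each light-sheet volume, divide the labelled neurons in the upper cortical plate by all labelled neurons.
5. If the wild-type pair does not work, verify dose and expression, and then move to an independent knockdown construct.
6. Once it works, substitute each variant for wild-type ADAT3 while holding ADAT2 constant. Confirm comparable ADAT3 protein levels, so that a low dose is not mistaken for impaired function.

I would approve the study with these changes. He should call a variant impaired only when it rescues less well than comparably expressed wild type, with ADAT2 supplied to both.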